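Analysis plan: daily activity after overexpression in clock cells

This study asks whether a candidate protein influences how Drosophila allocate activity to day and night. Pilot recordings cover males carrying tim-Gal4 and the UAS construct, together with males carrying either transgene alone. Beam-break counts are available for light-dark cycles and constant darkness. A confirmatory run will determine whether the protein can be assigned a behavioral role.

Only one pilot genotype produces a Gal4-driven protein, so the candidate's identity is confounded with the burden of making it. Under tim-Gal4, unrelated proteins can change activity allocation without affecting period or rhythm strength. Any pilot shift will therefore be reported with its specificity unresolved.

The confirmatory run will add driven lacZ, driven luciferase and their UAS-only controls, matched for background and copy number. All seven genotypes, about 32 flies each, will be recorded simultaneously for five light-dark days and at least four dark days.

The outcome will be each fly's (D − N)/(D + N), with D and N denoting mean day and night activity. Lighting conditions will be analyzed separately, and D and N also examined individually. Because no universal artifact size is established, we will estimate it by comparing each unrelated protein with its parents.

The primary contrasts, tested by ANOVA with Tukey's test, will set the candidate against each unrelated protein. Specificity will require consistent differences from both and from parental controls, unexplained by UAS-only differences. A shift reproduced by unrelated proteins will count as no evidence of specificity.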